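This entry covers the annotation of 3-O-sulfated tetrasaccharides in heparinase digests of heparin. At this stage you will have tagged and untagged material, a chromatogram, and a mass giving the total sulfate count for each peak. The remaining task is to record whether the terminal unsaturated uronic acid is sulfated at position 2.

1. Never infer 2-O-sulfation from resistance to Δ4,5-glycuronidase, because these tetrasaccharides often resist even with a free 2-OH.

2. Treat tagged material with Δ4,5 2-O-sulfatase alone, which tests the position directly. Conversion to a product 79.96 Da lighter, with altered retention, indicates 2-O-sulfation. Keep an untreated aliquot for comparison.

3. Check untagged spectra against references of both types, because terminal 2-O-sulfation shifts the maximum near 232 nm down by only about 2 nm.

4. Assign the position when the two tests agree. Otherwise, record it as tentative.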